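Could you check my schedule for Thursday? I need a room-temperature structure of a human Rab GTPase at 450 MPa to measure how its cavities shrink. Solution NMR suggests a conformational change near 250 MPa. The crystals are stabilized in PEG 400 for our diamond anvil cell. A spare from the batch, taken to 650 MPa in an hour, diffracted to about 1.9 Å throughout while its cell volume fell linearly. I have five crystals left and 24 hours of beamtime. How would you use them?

Compress steadily and collect the same day. Some crystals lose diffraction when driven through a conformational transition, and those can benefit from a night well below the failure pressure. Your spare, however, went 200 MPa past your target with its resolution intact and no break in volume. These crystals compress smoothly over the range you need, so an overnight hold would only cost beamtime. The NMR result does not change that, because crystal packing shifts conformational equilibria.

1. Collect an ambient data set at room temperature in the same PEG medium. Concentrated PEG can bind and order loops, and you do not want to attribute that to pressure.

2. Load a fresh crystal with your pressure marker, using the medium and loading procedure that worked for the spare. Take a short exposure to check its quality.

3. Raise the pressure to 450 MPa at the rate you used before. Take a few weak exposures along the way to record the cell, saving most of the dose for the final data.

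4. At the target, repeat the pressure reading and cell measurement a few minutes apart. Begin collecting as soon as both have stopped drifting.

5. Read the pressure again afterward. If the cell's opening angle or radiation damage limits completeness, repeat with another crystal in a different orientation, and merge the data if the unit cells agree.

6. Plot volume against pressure for each crystal to confirm that it follows the same smooth trend as the spare.

7. Refine the ambient and compressed structures with the same protocol, and calculate their cavity volumes with the same probe radius.

Report the result as compression of the conformation present in this crystal form, which need not show the change seen in solution. Spend any remaining time on an intermediate pressure.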